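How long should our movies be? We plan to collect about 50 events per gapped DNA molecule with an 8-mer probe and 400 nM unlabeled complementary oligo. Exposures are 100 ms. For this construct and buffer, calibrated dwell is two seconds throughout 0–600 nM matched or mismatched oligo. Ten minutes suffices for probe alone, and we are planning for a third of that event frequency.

Scaling by frequency assumes that a rival leaves each visit intact. If visits shrink, some slip below detection and the movie yields too few. Complementary oligos at 100–600 nM can shorten dwell in DNA gaps even without a toehold, though labs disagree, so each system needs checking.

Your calibration is that check. Dwell is flat across your working range with both competitors, so pure blocking is the appropriate model, and each visit still spans about twenty frames. A third of the frequency needs three times the recording, so run thirty-minute movies at your usual exposure.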